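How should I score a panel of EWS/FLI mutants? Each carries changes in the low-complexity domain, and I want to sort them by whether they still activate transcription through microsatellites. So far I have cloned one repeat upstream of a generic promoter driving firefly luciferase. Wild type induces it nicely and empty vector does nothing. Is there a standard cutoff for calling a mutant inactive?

**Best answer:** No cutoff on that plasmid alone can justify the call. A weakened domain may barely drive a bare repeat while performing like wild type when the repeat sits in its own promoter. Its activity on chromosomal targets can lie in between.

Build a second reporter from about 1.6 kb of the NR0B1 promoter, keeping the microsatellite and start site, in a promoterless vector. Match the repeat allele between designs. Put the whole panel through both, because retesting only your hits would miss exactly these mutants. Include wild type, empty vector and an EWS-domain deletion, and check that protein levels are similar.

With F as firefly/Renilla relative to empty vector, score (F_mutant − 1)/(F_wild-type − 1) per reporter, without averaging. Scatter among deletion replicates supplies your cutoff. Two positives mean active, one means context-dependent, and none means inactive in these assays. Repeat-free controls show whether induction needs the microsatellite.

This behavior is known from a single mutant, so its frequency is unclear. Check each class, negatives included, by depletion, rescue and RNA sequencing.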